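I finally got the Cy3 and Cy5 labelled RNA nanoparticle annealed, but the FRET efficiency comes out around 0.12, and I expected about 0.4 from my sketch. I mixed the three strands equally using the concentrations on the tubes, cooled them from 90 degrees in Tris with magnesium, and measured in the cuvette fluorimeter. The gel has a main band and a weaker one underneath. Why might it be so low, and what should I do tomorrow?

My best bet is that the dyes are farther apart than the sketch suggests, with incomplete assembly lowering the number further. With a Förster radius around 5.4 nm, 0.4 means about 5.8 nm and 0.12 means 7.5 nm. Helical twist, dye linkers or a different junction angle can easily add that much. Unpaired donor alone would have to be about 70% of your Cy3, which is hard to square with a weak lower band, although stains can underreport short single strands.

Tomorrow, run a cold native gel with about 5 mM magnesium in both gel and buffer, loading single strands, pairs and the full particle. Before staining, scan for Cy3, Cy5 and FRET. If much of the Cy3 is in the lower band, fix the ratios. Remeasure the stocks by A260, then anneal at about 1 µM with a 1.3-fold excess of the other two strands over the Cy3 strand. Heat without magnesium and add it at around 55 degrees during cooling, because hot magnesium cleaves RNA. Eluting the main band and measuring it again is the most direct test.

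While measuring the stocks, check dye absorbance too, since missing or damaged Cy5 gives a perfect-looking particle with no acceptor. Use extinction coefficients of 150,000 for Cy3 at 550 nm and 250,000 for Cy5 at 650 nm. Much below 0.9 dyes per strand calls for repurifying or replacing it.

The calculation could also be responsible. Many fluorimeters respond weakly at 670 nm, so a raw peak ratio can understate FRET. Make a matched particle with Cy3 only, excite both at 520 nm, and take efficiency as one minus the donor intensity with Cy5 divided by that without.

If clean, fully labelled particles still give about 0.12, that's simply your geometry. Model it in 3D and try moving one dye three to five base pairs inward, onto the face nearest its partner. A duplex with the dyes about 15 bp apart makes a useful positive control.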